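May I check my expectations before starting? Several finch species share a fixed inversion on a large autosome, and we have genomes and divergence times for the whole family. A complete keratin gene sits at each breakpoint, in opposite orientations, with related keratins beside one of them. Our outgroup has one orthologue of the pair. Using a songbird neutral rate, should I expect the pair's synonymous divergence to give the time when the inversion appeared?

Your calculation reads the order of past events from their end product. Where different sequences of events converge on one product, appearance can't choose between them, and accumulated differences date only the step that let differences begin. Any later step will be made to look older than it is.

For you, differences began when one keratin became two. That could have happened as staggered breaks were repaired during inversion. But complete genes beside a family cluster suggest an existing tandem pair, which the inversion cut apart, flipping one member to the other end. Your outgroup would look the same in either case if it branched off before the copying. I would therefore suspect an overestimate, of unknown size, which could place the inversion before speciations that it actually followed. The evidence comes from flies, where such breaks are too common to set aside as unparsimonious, so test it in your birds.

First place the inversion between the carriers' most recent common ancestor and their split from the closest noncarriers. Build a gene tree including the neighbouring keratins, and see whether those noncarriers keep the pair side by side. Then align the breakpoints, with their noncoding DNA. Unless you find an arbitrary copied segment whose date fits the bracket, publish the bracket and describe keratin divergence as an approximate maximum age.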